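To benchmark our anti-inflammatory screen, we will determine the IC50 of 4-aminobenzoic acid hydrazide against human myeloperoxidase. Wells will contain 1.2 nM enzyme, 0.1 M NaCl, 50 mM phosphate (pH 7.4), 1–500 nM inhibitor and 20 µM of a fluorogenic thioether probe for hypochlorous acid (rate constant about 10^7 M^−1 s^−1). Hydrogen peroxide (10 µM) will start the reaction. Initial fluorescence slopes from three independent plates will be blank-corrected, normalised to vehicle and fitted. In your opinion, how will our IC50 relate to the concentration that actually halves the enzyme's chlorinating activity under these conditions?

Hydrazides can react with hypochlorous acid, so the inhibitor could in principle lower the signal by intercepting the product. The concentrations make this unimportant. The probe captures hypochlorous acid at about 200 s⁻¹ (20 µM × 10^7 M⁻¹ s⁻¹) and is in 40-fold excess over the highest inhibitor dose. Even if the inhibitor reacted as fast as the probe, it would divert only about 2.5% at 500 nM, and proportionally less further down the curve. Optical interference is also negligible, since a submicromolar concentration of this small aromatic compound is far too low to absorb appreciable light or quench by collision.

The normalised slopes should therefore track chlorinating activity, and your IC50 should match the concentration that halves it, within ordinary experimental error. Because this compound inactivates myeloperoxidase during turnover, report the peroxide concentration and measurement window with the value, and use the same ones in the screen. The design is a sound benchmark.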